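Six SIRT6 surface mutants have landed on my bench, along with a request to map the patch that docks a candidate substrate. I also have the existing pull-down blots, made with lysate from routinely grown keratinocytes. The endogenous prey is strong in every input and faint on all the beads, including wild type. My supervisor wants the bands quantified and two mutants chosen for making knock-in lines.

I can't identify a loss of binding until wild type binds convincingly. Ranking these faint bands could commit months of cell engineering to noise. Since the bait is a deacylase, I suspect that it was offered mostly product: prey already stripped inside the keratinocytes, which would look perfectly normal in the input.

First I'll repeat the wild-type pull-down using cells cultured with 10 mM nicotinamide for 24 hours, beside cells given vehicle. The exposure has to precede harvest, because supplementing the old lysates cannot replace lost acyl groups. Both preparations get a tag-only control and no added NAD⁺. For each, I'll subtract the tag-only signal from the bait signal and divide by the corresponding input.

There is little evidence on how widely this works, so I'll verify prey acylation and cell health and tune the exposure. If wild-type capture rises clearly above background, I'll compare equal amounts of all six mutants using one pooled, treated lysate. Only then will I choose two. Whether SIRT6 actually deacylates this protein remains a question for an activity assay.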